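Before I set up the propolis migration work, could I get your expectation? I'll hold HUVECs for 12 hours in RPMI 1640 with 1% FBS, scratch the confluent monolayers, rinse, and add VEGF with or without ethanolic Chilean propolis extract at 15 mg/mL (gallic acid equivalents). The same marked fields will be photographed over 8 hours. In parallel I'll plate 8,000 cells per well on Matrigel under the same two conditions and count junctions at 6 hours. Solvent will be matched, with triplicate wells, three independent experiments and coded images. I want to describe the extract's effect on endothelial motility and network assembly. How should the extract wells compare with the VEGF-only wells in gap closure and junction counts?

The concentration is what I would check first. Taking gallic acid at 170 g/mol, 15 mg/mL in gallic acid equivalents corresponds to about 88 mM of phenolic equivalents, and the total extract mass will be higher still. Propolis extracts generally affect cultured cells at micrograms to tens of micrograms per millilitre, with toxicity often appearing in the tens to hundreds. For toxicity to be unimportant, your HUVECs would have to tolerate roughly a hundred to a thousand times more than that. Lipophilic phenolics at this level disrupt membranes and mitochondria and precipitate proteins, and cells held in 1% serum have little protection. Six to eight hours is ample time for that damage.

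Delivering so much is also a problem. Even a stock at 150 mg/mL in the same units would put about 10% solvent in the wells, so your matched ethanol control could itself be badly injured. The resin will also come out of solution in medium, clouding the images and coating the cells and Matrigel.

As written, I expect essentially no gap closure in the extract wells, possibly with widening as cells detach, and almost no junctions, with rounded or dead cells scattered among precipitate. VEGF-only wells should partly close the gap and form networks, provided their ethanol is low enough. That difference would reflect cytotoxicity and would tell you nothing specific about motility or assembly. Check whether 15 µg/mL was intended, then run a dilution series of roughly 0.1–30 µg/mL with ethanol at or below about 0.1–0.2%. Measure viability under the same starvation and exposure conditions by dye exclusion or live/dead imaging, since polyphenols can reduce MTT directly. Use only doses that leave about 90% or more of the cells viable and attached for the two functional assays.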